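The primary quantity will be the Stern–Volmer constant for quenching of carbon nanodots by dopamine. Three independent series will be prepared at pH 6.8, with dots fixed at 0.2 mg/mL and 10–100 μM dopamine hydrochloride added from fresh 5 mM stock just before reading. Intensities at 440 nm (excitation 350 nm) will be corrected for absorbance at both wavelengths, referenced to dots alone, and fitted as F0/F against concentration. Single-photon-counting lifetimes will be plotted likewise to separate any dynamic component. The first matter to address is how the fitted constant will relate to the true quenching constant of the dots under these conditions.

Dopamine can oxidise to products that emit near 440 nm, which would raise F, lower the fitted constant and contaminate the decays. That requires appreciable conversion, however, and fresh stock read immediately at pH 6.8 allows very little. Dopamine itself absorbs near 280 nm and emits near 320 nm, so 350 nm light will not appreciably excite it. With inner-filter losses corrected, the slope of a linear F0/F plot will therefore be taken as the true Stern–Volmer constant, within the scatter of the three series. A matching τ0/τ slope will indicate dynamic quenching, unchanged lifetimes will indicate static quenching, and an intermediate slope will indicate both.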